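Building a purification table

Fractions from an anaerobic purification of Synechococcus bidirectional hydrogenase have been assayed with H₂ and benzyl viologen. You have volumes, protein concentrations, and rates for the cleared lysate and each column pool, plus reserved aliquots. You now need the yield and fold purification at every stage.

Desalt an aliquot of the starting lysate anaerobically, add fresh reduced glutathione to 2.5 mM, and reassay it before calculating anything. Untreated extract can show only about half its attainable rate despite anoxic handling. Because that rate is the table's denominator, every yield and enrichment could be inflated.

Remeasure protein after desalting, account for dilution, and take the steepest 30-minute slope, subtracting a thiol-only blank. Run untreated and desalted-only portions alongside, since the gain varies between preparations. The benefit is untested for purified enzyme, so check the final pool the same way.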